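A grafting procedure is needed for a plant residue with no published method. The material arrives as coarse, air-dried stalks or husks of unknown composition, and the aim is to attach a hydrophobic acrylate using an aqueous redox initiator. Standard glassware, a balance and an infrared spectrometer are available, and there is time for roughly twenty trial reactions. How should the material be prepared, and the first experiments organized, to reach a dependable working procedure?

I would make one large batch of cleaned, partly delignified fibre and graft it with butyl acrylate using ceric ammonium nitrate. Preparation matters most, because waxes block wetting and lignin consumes initiator.

Mill about 100 g, sieve to roughly 0.25 to 0.5 mm, and wash with hot water, then ethanol. Treat with 4% NaOH at 80 °C for two hours and wash to neutral. Bleach half with 2% hydrogen peroxide at pH 11 and 70 °C for two hours. Record yields and spectra, following lignin near 1510 cm⁻¹ and checking that the native 1730 cm⁻¹ band disappears, since it overlaps the graft carbonyl. Refrigerate both lots damp, because oven drying closes the pores, and measure their solids content. If the treated fibre does get dried, stir it in water for 24 hours at room temperature and use it wet, since it may barely graft until it has reswollen.

Start with 1 g dry equivalent in 50 mL of 0.1 M nitric acid. Purge with nitrogen, add initiator to 5 mM and 2 g of inhibitor-free monomer, and stir vigorously at 35 °C for three hours in a fume hood. Wash, extract homopolymer with acetone to constant dry weight, and record weight gain and the carbonyl intensity relative to the band near 1030 cm⁻¹.

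Spend four runs comparing the two fibre lots, each with a monomer-free blank to correct for mass loss. Use a fifth, without initiator, to confirm that washing removes absorbed monomer. On the better fibre, use eight runs to test all combinations of 2.5 or 10 mM initiator, 1 or 3 g monomer, and 30 or 45 °C, in random order. Repeat the best conditions three times on different days, leaving four runs for troubleshooting, a fresh fibre batch and a fivefold scale-up.

If the first trials give no polymer, suspect oxygen or residual lignin and fix that before optimizing. If they give mostly homopolymer, check that the fibre went in swollen, then reduce the monomer. Fibre soaked in Fe(II), drained and initiated with hydrogen peroxide is a good fallback for stubborn lignin. Choose conditions that repeat within about 10% of their mean, even if another run grafted more.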